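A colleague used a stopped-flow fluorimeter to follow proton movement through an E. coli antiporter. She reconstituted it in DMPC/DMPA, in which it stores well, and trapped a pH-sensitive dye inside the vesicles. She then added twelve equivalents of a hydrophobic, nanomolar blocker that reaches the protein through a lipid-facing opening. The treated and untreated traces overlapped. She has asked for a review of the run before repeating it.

Most people would first order fresh blocker. Yet intact compound may also do little here, since DMPC/DMPA can support activity while raising the required dose some thirtyfold, possibly through poor penetration. Reading fluorescence does not change the blocker's route. That estimate is thinly supported, so she should test it by preparing POPE/POPG (4:1) vesicles at the same lipid-to-protein ratio. She should titrate both preparations from 1 to at least 300 equivalents, preincubating for one hour and using separate solvent controls. She should then adopt whichever mixture responds at low doses, because heavy loading can disrupt vesicles.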